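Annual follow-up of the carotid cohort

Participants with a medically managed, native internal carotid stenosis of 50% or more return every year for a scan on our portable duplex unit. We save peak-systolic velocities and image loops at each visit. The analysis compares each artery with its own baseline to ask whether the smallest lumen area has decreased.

1. Record total lesion length L (mm) at every visit. Above roughly 7 mm, longer lesions show faster flow at a given area, so lengthening could mimic tightening.

2. Compare rough areas (mm²) using A = 0.31 × L/(PSV − 2.02), because peak-systolic velocity (PSV) follows length divided by area. Use only readings clearly above 2.02 m/s, as the estimate becomes unstable near that value.

3. Check apparent changes with a second observer and reference imaging, since duplex lengths are unvalidated and centres disagree about the effect.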